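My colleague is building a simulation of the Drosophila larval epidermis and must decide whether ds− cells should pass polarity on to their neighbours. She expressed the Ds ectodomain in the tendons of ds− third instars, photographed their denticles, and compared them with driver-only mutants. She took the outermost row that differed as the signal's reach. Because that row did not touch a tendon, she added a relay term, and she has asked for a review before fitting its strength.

The relay term is not yet justified. Rows two cells from a tendon can shift even in larvae lacking Fat, where Ds–Ft bridges cannot form. A reach of one cell can therefore look like two, and the simulation would turn that error into a mechanism. She should establish the range as follows.

1. Add ft− larvae with the same driver and construct, and ft− larvae with driver alone, matching genetic backgrounds across all four groups. This matters more than a wild-type positive control. The second baseline is essential because ds− and ft− larvae already differ, especially in rows 2–4.

2. Assign distances from cell outlines, since tendons have gaps and mutant rows are irregular. Rows 1, 2, 4 and 5 touch a source. Rows 0 and 6 test propagation. Row 3 lies between two sources and should not decide the matter.

3. Score blind, calculating (anterior − posterior)/(all denticles, including sideways ones) for each row in each larva. Begin with at least five larvae per genotype, and use their variance to decide how many more a weak effect requires.

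4. Calculate (ds− with construct − ds− baseline) − (ft− with construct − ft− baseline) for each row, with a confidence interval across larvae. The range is the farthest distance retaining a shift toward the source, provided the intervening cells respond too.

5. Confirm that adjacent rows in the ft− control are not clearly repolarised. Then check whether row 0 tracks row 1 and row 6 tracks row 5. Changes that ignore the neighbour's polarity argue against relay.

She should fit a relay term only if a distant effect survives these checks, and fit it to the corrected values. Otherwise, she should model immediate neighbours alone and use the interval's upper limit in a sensitivity analysis.

Current evidence favours that simpler model, but it is thin and does not exclude weak relay. The subtraction assumes similar nonspecific effects in both mutants, and the conclusion should not be carried over to first instars or the adult abdomen.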